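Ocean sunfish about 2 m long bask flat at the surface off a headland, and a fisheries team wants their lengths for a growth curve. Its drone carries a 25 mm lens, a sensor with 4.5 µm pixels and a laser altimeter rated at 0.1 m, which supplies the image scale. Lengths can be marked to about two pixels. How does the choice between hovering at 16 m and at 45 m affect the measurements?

Most people would fly low for detail. But length equals pixel count × pitch × H/f, with height H and focal length f, so height error s contributes relative error s/H. Marking contributes kpH/(fL), for k pixels, pitch p and length L. Their squares sum to a minimum at H = √(Lfs/(kp)).

Tilt and faulty returns can make s about 0.35 m despite the rating, giving 44 m. Choose 45 m and expect roughly half the scatter, with similar mean accuracy. That s is inferred from limited dolphin evidence, so check it on floats of known length.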